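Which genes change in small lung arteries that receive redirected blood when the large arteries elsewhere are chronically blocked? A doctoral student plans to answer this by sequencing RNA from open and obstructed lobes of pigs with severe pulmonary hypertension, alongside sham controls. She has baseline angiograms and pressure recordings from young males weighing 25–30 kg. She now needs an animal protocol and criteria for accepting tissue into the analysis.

**1. Which embolic material will create the tissue she needs?**

She should use sterile size 0 silk cut to 15 cm. At that length it makes persistent plugs in main and lobar arteries without clot, beads, drugs or ligation. Blood clot would disappear, and microspheres with short threads generally yield mild, peripheral disease. She would then be sequencing the wrong condition.

**2. How is it delivered?**

She readies 30 strands per session and will usually need 15–30. The anesthetized pig breathes room air with ventilation set for normocapnia, keeping pressure readings interpretable. She positions a long 6 Fr sheath in one pulmonary artery and swaps its valve for a Y-connector carrying a thin pressure catheter. Strands are driven in one by one from a 10 mL saline syringe, taking roughly an hour and 150 mL altogether.

The smaller left territory comes first, the right a week later, and the left again a week after that. Right-sided injections go past the early cranial lobe branch, preserving her high-flow tissue. Successive sessions end when mean pulmonary artery pressure (mPAP) rises beyond 40, 45 and 50 mmHg. She halts immediately if cardiac output declines, mean systemic pressure slips below 60 mmHg or angiography shows full occlusion. Acute right ventricular failure can kill despite these precautions, so her numbers must allow for losses.

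**3. When is the tissue suitable?**

Four weeks after session three, she looks for mPAP around 50 mmHg, output roughly two-thirds of sham values and right ventricular ejection fraction near 35%. Resistance should be about 10 Wood units, using (mPAP − left ventricular end-diastolic pressure) / cardiac output because wedge pressure can be unreliable. Angiography and necropsy should show proximal plugs, and histology should show thickened arteriolar media in the spared lobe. Low pressure calls for checking strand position before any further insult.

The method rests on limited experience in young males, and 15 cm is not proven optimal, so a pilot is sensible. Inflammatory transcripts may reflect the silk itself, and these animals will not represent overt heart failure.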